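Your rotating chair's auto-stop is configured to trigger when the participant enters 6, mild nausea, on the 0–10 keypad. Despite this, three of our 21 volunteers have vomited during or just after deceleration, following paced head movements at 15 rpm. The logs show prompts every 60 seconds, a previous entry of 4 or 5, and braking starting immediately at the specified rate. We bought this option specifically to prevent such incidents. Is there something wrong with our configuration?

Your logs suggest that the auto-stop is working as configured, but 6 is too late a threshold to prevent vomiting reliably. The scale only orders symptoms, so the steps above 6 don't guarantee time to intervene. Under sustained provocative motion, some people go from mild nausea to vomiting within seconds, even after a plateau. I'd pause sessions and make these changes, in order of importance:

- Lower the threshold to 4 or higher, to stop before nausea begins. All three volunteers had entered 4 or 5, so this would have stopped them at least one prompt earlier. Have the operator also stop for a two-point jump, pallor, sweating or repeated swallowing.
- Collect ratings every 15 to 30 seconds, verbally if necessary. The whole escalation can still fit between prompts, so tell participants to report any change immediately and call a stop at any nausea, since many try to hold on.
- End head movements as soon as the stop triggers. Check that the pacing cue stops too, because movements during braking remain provocative. Keep the head upright and supported until at least a minute after the chair is still.
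- Review the braking rate. Deceleration stimulates the semicircular canals, so if yours takes only a few seconds, try about 3 degrees per second squared, which takes 30 seconds from 15 rpm. Leave the emergency stop unchanged.

Look at the three triggering entries and any video. A jump straight to 8 or 9 points to late detection. An entry of 6 followed by a surge can happen even with honest ratings and a perfect stop, though head movement, braking or under-reporting may contribute. You can also apply a threshold of 4 to all 21 logs to see how much exposure time you would lose.

Report the incidents as your ethics approval requires and clear the changes. Stopping at 4 is an unproven precaution, so restart with a few closely watched volunteers and keep collecting ratings after the chair stops. If symptoms still overshoot, drop to about 10 rpm or use fewer head movements. No rating-based stop can guarantee that nobody vomits, because symptoms can keep rising after motion ends, so keep a bag within reach and supervise recovery. If you need people to reach 6, treat vomiting as an expected event in your consent form and cleaning arrangements.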